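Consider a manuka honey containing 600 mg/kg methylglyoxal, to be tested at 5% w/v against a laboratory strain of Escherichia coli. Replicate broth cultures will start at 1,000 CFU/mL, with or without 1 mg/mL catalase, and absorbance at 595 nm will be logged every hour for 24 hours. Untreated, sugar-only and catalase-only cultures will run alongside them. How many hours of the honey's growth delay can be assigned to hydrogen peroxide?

Inhibited cultures usually reach normal density late, so measure time to 10% of maximal absorbance, at a dose that permits growth. Assume that delays add. The honey's delay is then S + P + G, where P comes from peroxide, G from methylglyoxal (MGO), and S from sugar and everything else.

Catalase removes P. However, at 1 mg/mL it also usually shortens the delay from reagent MGO in broth. Whether it does so within honey is unresolved, so let R be any non-peroxide delay it removes there. The observed shortening is H = P + R, making H an upper estimate of P.

Catalase-only cultures lack MGO and say nothing about R. Instead, run matched reagent MGO with and without catalase, here 5 × 600 ÷ 100 = 30 mg/L. Call that shortening M.

If the rescue reflects MGO binding, an untested possibility, and carries over to honey, R is about M. If it reflects peroxide removal, R could be zero. Allowing for either gives:

max(0, H − M) ≤ P ≤ H.

This is a first correction to try, still unvalidated, and it requires reagent MGO to mimic the honey's. When M exceeds replicate scatter, report M and the range. Otherwise, report H with nothing subtracted.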